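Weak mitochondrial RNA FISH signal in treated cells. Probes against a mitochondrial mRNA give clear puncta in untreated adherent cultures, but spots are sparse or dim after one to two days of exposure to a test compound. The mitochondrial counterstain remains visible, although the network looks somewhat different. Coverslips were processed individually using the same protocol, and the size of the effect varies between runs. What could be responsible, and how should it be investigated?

The leading possibility is a real fall in the transcript, since one to two days is ample for a compound to disturb mitochondrial transcription, RNA stability or mtDNA maintenance. However, individually processed coverslips and a variable effect make handling differences a serious contender. Altered morphology could also contribute, because fragmented or swollen mitochondria can merge puncta or move them out of focus. A visible counterstain does not show that the RNA was preserved.

The quickest test is to repeat the FISH with all samples processed together and run RT-qPCR on sister wells. Use one multiwell plate, matched cell density, a vehicle control and shared reagents. Fix in fresh 4% formaldehyde for 10 to 15 minutes and time permeabilisation exactly. Add probes for a second mitochondrial RNA and a nuclear-encoded mRNA, then collect z-stacks at identical settings. Measure integrated signal per mitochondrial volume as well as spot counts.

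If both assays fall, with qPCR normalised to stable nuclear transcripts, the loss is real. Measure mtDNA copy number and a mass marker such as TOM20. Reduced mtDNA suggests depletion, reduced mass suggests mitophagy or impaired biogenesis, and preservation of both points to transcription or decay. A bromouridine pulse and chase can separate those last two.

If qPCR is unchanged and batch processing removes the effect, handling was responsible. If FISH remains weak, titrate permeabilisation on treated cells, since probe access or RNA retention may have changed. A weak nuclear-encoded control points to a general preparation problem or toxicity. Fewer spots with unchanged total intensity indicate redistribution, so report intensity instead.

Should the result stay ambiguous, test lower doses at 6, 24 and 48 hours with fresh compound and a viability stain, and use a northern blot to check transcript abundance and processing. RNA loss that precedes the network change argues for a direct effect.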